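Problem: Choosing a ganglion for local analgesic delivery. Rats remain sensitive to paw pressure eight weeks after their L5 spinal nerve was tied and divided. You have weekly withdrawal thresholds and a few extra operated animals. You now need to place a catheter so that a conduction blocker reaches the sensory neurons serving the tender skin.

The usual choice is L4 alone, which assumes L5 stayed disconnected. However, L5 can bypass its ligature and regain the paw in three to four weeks, and thresholds cannot reveal this. Before placing catheters, examine the extra animals under a microscope for new nerve, sometimes translucent, ventral to the knot. In a terminal experiment, record centrally cut filaments from most of the L5 dorsal root while stimulating the sciatic nerve and probing the tender skin. If skin probing activates them, an L4 block will miss some input, so cover L5 too.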